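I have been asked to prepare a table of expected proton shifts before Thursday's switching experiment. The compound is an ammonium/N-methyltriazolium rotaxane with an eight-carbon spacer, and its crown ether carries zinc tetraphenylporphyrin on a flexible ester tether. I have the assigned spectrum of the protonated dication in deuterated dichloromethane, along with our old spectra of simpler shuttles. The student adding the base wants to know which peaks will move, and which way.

A hasty table would give the N–CH₃ change the wrong sign. Copying our porphyrin-free shuttles would have me write upfield, and the student might then discard a successful experiment. I will enter about 0.6 ppm downfield.

My reason is that the dication is probably the more tightly folded state. Eight carbons can bend, letting the porphyrin lie near the vacant triazolium and shield its methyl. When base sends the crown there, the fold loosens, and the methyl loses more shielding from the porphyrin than it gains from the crown.

For proof of ring position, I will list three other changes. The triazolium C–H should move about 1.5 ppm downfield, its adjacent CH₂ about 0.7 ppm downfield, and the CH₂ groups flanking the ammonium about 1.2 ppm upfield.

I should mark the methyl's direction as firmer than its size, and note that the folding explanation rests mainly on calculations. To check the porphyrin's role, we can switch the same thread with a plain crown, where the methyl should go upfield.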